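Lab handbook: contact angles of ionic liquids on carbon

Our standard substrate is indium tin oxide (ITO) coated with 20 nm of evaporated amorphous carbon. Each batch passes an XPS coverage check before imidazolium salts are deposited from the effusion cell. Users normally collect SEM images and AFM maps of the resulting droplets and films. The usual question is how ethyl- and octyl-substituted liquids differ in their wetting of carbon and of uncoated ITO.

Confirm that the carbon is still in place after deposition. The liquid can lift it, so passing the batch check does not establish what lies under the droplets.

1. Deposit 25, 50, 100, 150 and 200 monolayers on coated and bare pieces, keeping undosed references. One monolayer is [M/(N_A ρ)]^(1/3) thick, using molar mass M, Avogadro's constant N_A and density ρ. Expect openings by roughly 100–200 monolayers, but locate each liquid's limit, because the evidence is largely qualitative.
2. Before measuring, search gaps and pinholes by SEM at 20,000–100,000×. ITO grains, shrunken carbon and nanodroplets suggest exposed support, even within continuous octyl films.
3. Check those sites by AFM, since steps near 20 nm indicate missing coating. XPS can miss damage beneath liquid.
4. Discard damaged areas and coating edges, where liquid gets underneath. They probably make carbon appear more like ITO.
5. Compare surfaces at the same dose, below any damage. If all samples are damaged, repeat lower.
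6. Review the full series and the roughness, because coating changes texture and droplets may sit on a wetting layer.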